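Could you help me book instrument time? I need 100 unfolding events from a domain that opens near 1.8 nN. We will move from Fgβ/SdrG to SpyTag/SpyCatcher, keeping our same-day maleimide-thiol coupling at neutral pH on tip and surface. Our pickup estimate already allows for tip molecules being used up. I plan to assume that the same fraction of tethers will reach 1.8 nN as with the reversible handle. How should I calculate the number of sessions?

Running out of reactive molecules on the tip is the usual scheduling problem, but you have budgeted for it.

I'm less comfortable with carrying a success rate from a many-cycle method over to a one-shot method. When early cycles harden the equipment for later ones, the rate includes that benefit, and it disappears once nothing survives a cycle.

Your anchors are likely to behave this way. Each Fgβ/SdrG release leaves them available for another stretch, and stretching helps water open the succinimide ring of the adduct, giving a sturdier linkage. With SpyCatcher, the first pull is also the last, so the anchors probably fail with their rings closed. Your assumed fraction is then too generous, and you could finish the booking with plenty of tethers but very few unfoldings.

Plan on covalent pickup reaching a lower maximum force, and book just a pilot for now, since no standard correction exists. At your intended loading rate, count the single, correctly fingerprinted tethers per session and the fraction in which the domain unfolds. Multiply these, and divide 100 by the product to get the number of sessions.

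If that fraction is close to zero, extra days are a poor investment. Return to Fgβ/SdrG, or try opening the rings at both ends with mildly alkaline buffer after conjugation. That treatment is unproven for your construct and may destabilize it, so base any schedule on a second pilot with treated material.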